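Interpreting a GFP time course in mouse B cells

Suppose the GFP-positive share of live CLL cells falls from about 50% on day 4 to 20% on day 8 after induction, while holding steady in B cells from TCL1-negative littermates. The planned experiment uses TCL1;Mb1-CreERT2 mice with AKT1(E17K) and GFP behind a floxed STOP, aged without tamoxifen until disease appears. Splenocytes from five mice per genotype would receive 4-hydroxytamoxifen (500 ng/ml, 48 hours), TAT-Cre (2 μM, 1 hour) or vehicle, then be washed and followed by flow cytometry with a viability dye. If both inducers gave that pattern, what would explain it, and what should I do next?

The likeliest explanation is that constitutively active AKT1 puts CLL cells at a disadvantage, through death or reduced division, while normal B cells tolerate it. Next, find out which process is responsible and confirm that it needs AKT activity.

Going from 50% to 20% is a fourfold loss relative to GFP-negative cells in the same well, which share the medium and handling. Tamoxifen can harm cells independently of recombination, but that would not explain the same result with TAT-Cre. Cre can damage DNA, but both exposures are brief and end days before the decline, and the littermate cells hold steady, making it a much weaker explanation.

Repeat the time course with counting beads, annexin V or cleaved caspase-3, and a division-tracking dye. This will show whether GFP-positive cells are dying or being outgrown. Confirm increased phospho-AKT in those cells around day 4, then titrate an AKT inhibitor to bring signalling back towards baseline. Preservation of the GFP-positive fraction would tie the loss directly to excess AKT activity.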